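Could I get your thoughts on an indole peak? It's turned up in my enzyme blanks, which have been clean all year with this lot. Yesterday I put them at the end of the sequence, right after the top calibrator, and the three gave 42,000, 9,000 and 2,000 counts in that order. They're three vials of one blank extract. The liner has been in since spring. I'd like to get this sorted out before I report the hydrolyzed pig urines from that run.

That looks like carryover from the top calibrator. Three vials of one extract should agree if the indole came from the enzyme, whereas yours fall about 4.5-fold with each injection. The old liner is the likeliest reservoir, followed by the syringe.

To confirm, inject solvent until it's clean, then rerun that blank extract. If indole is back to its usual level, the enzyme is cleared. If a steady peak remains, prepare fresh blanks with and without enzyme.

Change the liner and septum, refresh the wash solvents, and use about five washes with each after injection. Then repeat the top calibrator and three blanks. If carryover persists, clean or replace the syringe, then trim 10 to 20 cm from the column inlet.

The pig results are probably mostly fine. Divide 42,000 by the top calibrator's indole area to get the carryover fraction, then multiply that by the area of the injection preceding each sample. Report those where the estimated contribution is below about 5% of the sample's own peak, or your SOP's limit, provided the QCs passed. Reinject the rest after a solvent blank, with fresh calibration if you've serviced the inlet. Check low calibrators and QCs the same way.

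In future, put enzyme blanks before the curve and three solvent blanks after the top standard.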